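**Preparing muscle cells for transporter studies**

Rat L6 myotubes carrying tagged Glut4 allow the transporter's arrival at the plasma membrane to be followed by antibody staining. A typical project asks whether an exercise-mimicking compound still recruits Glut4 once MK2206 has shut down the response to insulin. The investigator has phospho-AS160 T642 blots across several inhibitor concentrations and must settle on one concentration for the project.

Use the lowest concentration that eliminates the insulin-induced gain in surface Glut4. That gain can vanish while considerable AS160 phosphorylation survives, so pursuing a blank blot invites overdosing. Across a dilution series, divide the insulin-minus-basal surface signal with drug by the same difference with vehicle, and accept a preset remainder, such as 5–10%. Then verify that inhibitor-resistant Akt2-W80A restores the response at that concentration, remembering that resistance above 1 µM is unproven. The evidence comes from mouse adipocytes, and laboratories disagree, so compare staining with blots in your myotubes.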